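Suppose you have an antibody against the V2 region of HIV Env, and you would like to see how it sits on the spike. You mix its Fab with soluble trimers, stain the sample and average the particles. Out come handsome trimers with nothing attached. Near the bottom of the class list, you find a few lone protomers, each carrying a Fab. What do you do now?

Most people would stabilize the trimer further, assuming that the Fab breaks it. Yet a tightly closed apex may be what hides the epitope. In the occluded-open state, protomers swing outward and uncover V2 surfaces without separating. So ask whether neutralization improves without the N156 glycan. If it does, put N156Q into your otherwise stabilized trimer, and whole complexes may become easy to see. Few antibodies have been examined, so image the parent alongside. Some N156 mutants also bind PGT145 poorly and form more non-native particles. Verify binding before using that column, and see intact trimers by EM before any Fab goes in.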